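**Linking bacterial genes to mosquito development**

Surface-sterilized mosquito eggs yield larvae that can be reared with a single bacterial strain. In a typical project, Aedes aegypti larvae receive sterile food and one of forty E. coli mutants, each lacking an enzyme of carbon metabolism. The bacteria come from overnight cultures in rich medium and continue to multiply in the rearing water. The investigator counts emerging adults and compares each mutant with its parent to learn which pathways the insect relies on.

The starting density can decide what such a screen detects. Although 10⁸ CFU/mL seems fair to weak growers, it can wholly obscure developmental defects, probably because the inoculum itself nourishes the larvae. Begin all forty strains at roughly 10³ CFU/mL, so that their biomass is made from the larval diet. Because the best density is unsettled, confirm that the parent works at this one. Then plate water and washed larvae to distinguish failed growth or colonization from inadequate metabolic support. Reserve the heavy dose for asking whether extra biomass restores development.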